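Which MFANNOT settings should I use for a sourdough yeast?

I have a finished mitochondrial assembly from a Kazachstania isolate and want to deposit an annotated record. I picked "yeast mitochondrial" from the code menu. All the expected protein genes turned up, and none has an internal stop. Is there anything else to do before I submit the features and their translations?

Yes, redo the annotation with `-g 4`, the mold mitochondrial table. The option you picked, table 3, lets MFANNOT begin genes at AUA, which has not been shown to initiate yeast mitochondrial genes. That triplet is plentiful in AT-rich flanks, so many starts slide upstream. The added bases are in frame, which is why your checks passed.

Keep only the coordinates from the new run. Splice the exons together and translate them separately with your isolate's own code, which you can infer with Codetta or from conserved alignment columns. In Kazachstania, expect CUN to encode threonine, which points to table 3. If internal AUA appears to remain isoleucine, consider a custom table reflecting that, bearing in mind that inference is weak for rare codons. Replace both the proteins and the table 4 labels in your submission.

Finally, check that each core gene opens with AUG and lines up with curated homologs at its N-terminus. Some Kazachstania have genuine +1 frameshifts, and those need annotating by hand whichever table you select.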